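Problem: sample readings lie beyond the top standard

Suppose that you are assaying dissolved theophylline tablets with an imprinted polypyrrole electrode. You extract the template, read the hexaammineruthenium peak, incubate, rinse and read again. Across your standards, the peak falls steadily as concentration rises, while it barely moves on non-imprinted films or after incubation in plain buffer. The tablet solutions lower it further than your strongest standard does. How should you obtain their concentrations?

Dilute the samples and keep the readout that you have.

With imprinted films, the probe becomes a suspect when it was chosen only because the freshly grown polymer blocked it. A thin film can stop hindering a probe once the template is removed, and that probe may then report little of the rebinding. Your calibration already settles this point. It comes from extracted films, and the hexaammineruthenium response grows with concentration and far exceeds both the non-imprinted and buffer responses. There is no reason to change probes or screen others.

Calculate S = (I₀ − I)/I₀ for each standard, where I₀ is the peak before incubation and I is the peak afterwards. Fit the straight portion to S = a + b log₁₀ c. Avoid extending this line past the top standard, since the response can flatten as sites fill.

Dilute each tablet solution in the calibration buffer until it reads near the middle of the range. Calculate c = 10^((S − a)/b), multiply by the dilution factor and report that concentration.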